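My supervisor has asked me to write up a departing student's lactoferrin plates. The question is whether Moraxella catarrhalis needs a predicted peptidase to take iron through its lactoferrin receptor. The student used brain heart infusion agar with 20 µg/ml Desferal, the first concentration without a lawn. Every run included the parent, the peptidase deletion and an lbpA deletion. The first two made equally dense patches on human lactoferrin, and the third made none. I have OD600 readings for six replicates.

Picking the first concentration that clears the lawn is common practice, and its weakness is that cells may still feed at the protein spot without using the receptor. When that happens, as it can on transferrin at this Desferal level, a knockout grows well even if the receptor pathway is broken. I would then need more chelator before saying anything about the gene.

So what matters is how cells without the lactoferrin receptor behaved. The lbpA deletion is that strain, and it failed in every run while the parent grew strongly. No alternative route was supporting visible growth on these plates. That also fits with lactoferrin holding its iron more tightly than transferrin does.

I can therefore read the patches in the ordinary way, with no need to redo the plates. I will plot the readings for all three strains and give the difference between the parent and the peptidase deletion with its confidence interval. My conclusion will be that the peptidase is not required for receptor-mediated use of lactoferrin under these conditions.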